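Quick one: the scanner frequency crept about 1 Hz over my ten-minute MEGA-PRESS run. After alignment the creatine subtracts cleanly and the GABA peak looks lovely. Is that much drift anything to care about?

No, that's fine. A drift of 1 Hz in ten minutes is small, about 0.008 ppm at 3 T, and clean creatine subtraction shows that the alignment has done its job. Keep the data and analyse them as usual.

The one thing alignment can't undo is the editing pulse moving off its target during acquisition, which changes the editing efficiency and the amount of co-edited macromolecule signal. Those pulses are many tens of hertz wide, though, so 1 Hz makes a negligible difference to ordinary GABA+. Macromolecule-suppressed editing is much more sensitive, and there I'd use real-time frequency correction routinely, but I still wouldn't discard a run like this.

For future GABA+ scans, I'd look more closely at around 5 Hz of drift, and be concerned by 10 Hz or more, or by sudden jumps that suggest head movement. Those are rules of thumb rather than firm cutoffs. Large drifts usually follow fMRI or diffusion, as the scanner warms and cools, so put spectroscopy first when you can and reset the centre frequency just before starting.

Note the drift alongside linewidth and fit error for each scan, so that you have it ready for the methods section and can show that it was similar between groups.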